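Discriminating PCR primers are meant to pick out bacterial ribosomal genes from a sample of plant tissue. They disfavour the plant's related chloroplast genes, but exclude them imperfectly, and host copies are so plentiful that they can still supply nearly every read. A measure that merely reduces a signal is easily mistaken for one that removes it.

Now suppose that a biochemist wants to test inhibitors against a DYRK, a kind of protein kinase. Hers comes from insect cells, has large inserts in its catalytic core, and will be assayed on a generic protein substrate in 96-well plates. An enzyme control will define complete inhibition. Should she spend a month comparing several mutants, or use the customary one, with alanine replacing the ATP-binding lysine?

The customary choice also treats a handicap as an absence, and whatever escapes the handicap enters the measurement. The lysine substitution corresponds to the selective primers, and continued phosphorylation to the host reads. If her supposed zero were half active, a compound that only halved activity would score as a complete inhibitor.

The resemblance stops short of the remedy. Plant DNA overwhelms by abundance, and sequencers add blockers against it. Here the leak itself may be large, and she needs a different control.

The month is worth spending. A divergent DYRK's lysine mutant can keep about half of normal activity, though nobody knows how commonly. It can nevertheless strongly suppress the normal kinase's response in cells, while far less active mutants do nothing, so cell behaviour offers no shortcut. She should make lysine, catalytic-aspartate and activation-loop mutants, assay equal amounts under linear conditions beside wild type and a mock purification, and define complete inhibition with a well-behaved mutant that reads near the mock.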